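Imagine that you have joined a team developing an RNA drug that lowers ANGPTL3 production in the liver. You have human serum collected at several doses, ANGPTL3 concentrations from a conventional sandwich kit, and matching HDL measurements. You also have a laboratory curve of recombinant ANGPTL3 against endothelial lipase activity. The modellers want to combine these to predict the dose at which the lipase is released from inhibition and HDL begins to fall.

Before you combine anything, ask whether the two concentration scales describe the same thing. The laboratory curve was made with protein that is mostly trimeric, and it takes a trimer to inhibit this lipase. In serum, the leading form seems to be a full-length monomer. The kit's two epitopes are present on both. Your model would therefore start with more than twice the real amount of inhibitor, and its dose prediction would inherit the mistake.

How do we count trimers? We ask one antibody to bind twice. Take an N-terminal monoclonal, biotinylate some for capture, and label some for detection. A lone chain cannot hold both. Standardise against wild-type protein with its trimer content confirmed by mass photometry, and remember that 190 ng/mL of intact trimer is 1 nM.

Now prove that it works in serum. Pass a pool over Superdex 200 and follow trimer, total and ANGPTL3/8. You should see trimer first and ANGPTL3/8 just behind, while the total assay adds a big, overlapping monomer peak and perhaps a late fragment. Spike in wild type, and the trimer peak should grow. Separately spike in an assembly-defective mutant, and essentially only the second total peak should grow. Confirm the monomer by immunoprecipitation and blue native PAGE, because it elutes earlier than its size predicts. Try purified ANGPTL3/8 too, as its two ANGPTL3 chains may give signal. If they do, correct for it or switch antibodies.

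Then remeasure fasting samples at every dose and model the observed HDL change against trimer concentration. Show total, ANGPTL3/8 and the trimer-to-total ratio in matching units alongside it. Could you just scale the old numbers? No, because a ratio that looks steady in health may move under treatment.

Keep the limits in view. Few people have been examined, monomer inactivity comes from mutants in vitro, and larger oligomers also register. Even good trimer values cannot be read off that laboratory curve as percentage inhibition in a patient.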